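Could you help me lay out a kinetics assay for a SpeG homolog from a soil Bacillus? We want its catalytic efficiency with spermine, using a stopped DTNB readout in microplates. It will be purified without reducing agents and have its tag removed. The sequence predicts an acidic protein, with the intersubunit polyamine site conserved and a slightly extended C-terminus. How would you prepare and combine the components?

Background from DTT is the usual concern with DTNB, but your purification leaves it out. I would pay more attention to the conserved site, since it lets a substrate double as a regulator. When binding reshapes a protein or rearranges its subunits, the change can take longer than the measurement. An enzyme that first meets its substrate at time zero may then spend the assay in a different state from one that met it earlier.

In staphylococcal SpeG, a polyamine-free start can make efficiency look about a thousand times lower and produce sigmoidal spermine curves. Allosteric priming probably accounts for at least part of this, though the mechanism is unproven. For your homolog it is only a suspicion, but you could end up dismissing a good spermine acetyltransferase as a poor one.

Keep spermine in every enzyme dilution, pre-incubate at each test concentration, and add acetyl-CoA last. Begin with 100 µg/mL protein in 4 mM spermine, followed by a 40× working stock in 0.4 mM, aiming initially for 1 nM monomer in the reaction. Dilute twentyfold into twice each final spermine concentration, allowing for 10 µM final carryover. Hold 50 µL portions for increasing times until the rate levels off, starting each with 50 µL of 2 mM acetyl-CoA.

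Alongside, run enzyme diluted without spermine and added last, with all final conditions matched. If your homolog needs priming, the pre-incubated series should be faster and half-saturate sooner, and you should keep that order of addition thereafter.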